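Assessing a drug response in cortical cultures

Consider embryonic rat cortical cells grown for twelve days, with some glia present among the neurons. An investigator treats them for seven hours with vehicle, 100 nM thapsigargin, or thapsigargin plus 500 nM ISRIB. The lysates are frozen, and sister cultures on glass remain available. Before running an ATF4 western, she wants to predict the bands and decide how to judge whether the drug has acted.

Judge ISRIB by neuronal protein synthesis together with ATF4, and expect the ATF4 band to remain at nearly full strength. Under these conditions, ISRIB can partly relieve translational repression in neurons with little effect on ATF4 induction. It suppresses ATF4 in HEK293 cells and in the culture's non-neuronal cells, but a prediction borrowed from them would make an active drug look useless.

The full assessment has five steps.

1. Repeat the three treatments and add thapsigargin plus 2 µM GSK2606414. This PERK inhibitor should restore translation about as much as ISRIB does while strongly lowering ATF4. The two drugs are therefore not interchangeable.
2. Treat HEK293 cells in parallel with the same solutions. Loss of their ATF4 band verifies the ISRIB stock.
3. Co-stain ATF4 and MAP2 at roughly 6 and 24 hours. Quantify background-subtracted nuclear ATF4 separately in cells with and without MAP2, since a small decline in a lysate may come from glia.
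4. Measure synthesis in individual neurons, which supplies the decisive evidence. After five hours of treatment, label for 30 minutes in methionine-free medium containing 50 µM homopropargylglycine. Detect the label by click chemistry, and include a cycloheximide control.
5. Probe for CHOP and the ATF4 target heme oxygenase 1, both of which should persist with ISRIB.

Express every readout as a fraction reversed, (T − D)/(T − V), where T is thapsigargin alone, D is thapsigargin with drug, and V is vehicle. Zero means no reversal, and one means a return to baseline. An intermediate value for synthesis with a small value for ATF4 indicates selective activity.

This pattern is unexplained, rests on limited evidence, and has not appeared in every laboratory. Treat it as a prediction to test. With gentler stress, other neuron types, or intact brain, establish both outputs anew, titrating the stressor where possible.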